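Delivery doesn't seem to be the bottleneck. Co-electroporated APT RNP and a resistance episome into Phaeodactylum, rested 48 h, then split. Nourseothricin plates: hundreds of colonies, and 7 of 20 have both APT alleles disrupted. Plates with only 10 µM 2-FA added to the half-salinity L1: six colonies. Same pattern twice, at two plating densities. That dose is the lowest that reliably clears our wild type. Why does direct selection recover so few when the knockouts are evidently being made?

You're probably losing fresh knockouts because your 2-FA plates have no adenine. Your numbers predict around 35 knockouts per hundred resistant colonies, so the loss is real. I'd consider these causes, in order:

1. Fresh knockouts recover poorly on 2-FA alone. Keep the 10 µM and add 5 mg/L adenine (37 µM as free base), which can substantially improve recovery, though the mechanism is unknown. Unedited cells should still die, but recheck, since your dose has little margin. That much adenine harms cells that retain APT, so use only about 1 mg/L, if any, on the nourseothricin plates.
2. Cells can still carry APT protein at 48 hours, whereas on nourseothricin they have weeks to lose it. Two days is normally workable, but if adenine isn't enough, recover for five to seven.
3. Editing may finish after plating, leaving the founding cell sensitive. More than two alleles in a colony would suggest this, and longer recovery should help.

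Start by plating one electroporation on 2-FA at days two and six, with and without adenine, alongside no-guide controls. The size of the gain is uncertain, so compare confirmed knockouts per cell plated, remembering that longer recovery also produces siblings. You can also plate about 200 cells of a confirmed knockout on plain agar, 2-FA, and 2-FA with adenine. Poor recovery on 2-FA implicates the medium, but equal counts don't clear it, since fresh edits may be more vulnerable.

Meanwhile, you already have a working route. Select on nourseothricin, patch onto 2-FA and sequence the survivors, then passage without antibiotic and screen for sensitive subclones to lose the episome.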